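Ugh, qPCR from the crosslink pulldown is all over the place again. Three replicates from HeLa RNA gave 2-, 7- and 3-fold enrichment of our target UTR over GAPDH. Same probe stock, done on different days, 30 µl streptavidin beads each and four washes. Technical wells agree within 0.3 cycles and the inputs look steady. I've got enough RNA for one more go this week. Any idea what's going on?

My best bet is variable GAPDH background on the beads. Your wells and inputs clear the qPCR and starting RNA, but GAPDH in a pulldown is often mostly carryover, and a shift of under two cycles explains your whole range.

Before using more RNA, calculate percent input separately for target and GAPDH in all three runs. The pattern should point to one of these:

1. If the target is steady and GAPDH moves, washing is the likely cause. Use five timed washes of five minutes, including two with 1 M NaCl and 0.05% Tween-20 and one with 4 M urea, which the covalent link and streptavidin will tolerate. Move the beads to a fresh low-bind tube before elution. If GAPDH is beyond about cycle 33, sampling noise also makes it a poor denominator, so use a more abundant negative transcript.

2. If the target moves and GAPDH is steady, suspect folding or UV dose. Heat and cool the RNA identically each time, add magnesium after the hot step, and fix the probe incubation time. Warm up the lamps and irradiate on ice, lid off, at the same distance and volume.

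3. If target recovery still varies with those fixed, look at biotinylation and capture. If you click on biotin, make the ascorbate fresh. Remove free biotin reagent thoroughly, since it competes for the beads, and resuspend the beads well before dispensing.

For this week's run, I'd make all these changes and split the RNA into three smaller replicates handled side by side with shared master mixes, plus a no-UV control. An equal spike of unrelated biotinylated RNA just before capture will reveal recovery differences. Save the unbound fractions too.

If it still scatters, compare target recovery with the no-UV sample and use several negative transcripts rather than GAPDH alone. If those stay high only with UV and your probe has desthiobiotin built in, the tag or linker may be crosslinking to them, so consider an alkyne probe tagged afterwards. All three runs point the same way, so the enrichment may well be real. To show specificity, the parent compound should compete away the target but not the negatives, and a matched probe lacking the ligand should capture very little.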